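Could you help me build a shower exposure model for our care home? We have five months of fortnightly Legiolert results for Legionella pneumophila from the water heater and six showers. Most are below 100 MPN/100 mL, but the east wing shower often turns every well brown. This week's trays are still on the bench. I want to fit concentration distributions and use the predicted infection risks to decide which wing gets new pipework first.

One shower keeps saturating its trays, and it will dominate your ranking. Other bacteria can brown these wells, so a resident population could imitate a hot spot at every visit. Settle this before fitting anything, and keep residents' protections in place meanwhile.

1. Save this week's trays. Under BSL-2 containment, test randomly chosen large and small positive wells from each by species-specific PCR. True positives at the heater cannot vouch for a shower.
2. Where all tested wells confirm, use the most probable number (MPN) and record how many you tested. Otherwise, test the remaining positives and recalculate from confirmed wells, or mark the tray unquantifiable. MPN is nonlinear, so do not scale it by the confirmed fraction.
3. Label readings from discarded trays presumptive and resample, taking a liter per location for trays, Legionella plates and qPCR. Saturation alongside negative plates and sporadic qPCR detections suggests interference.
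4. Fit your distributions to confirmed results and nondetects, treating nondetects and confirmed saturated trays as censored values. Then calculate the risks and rank the wings.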